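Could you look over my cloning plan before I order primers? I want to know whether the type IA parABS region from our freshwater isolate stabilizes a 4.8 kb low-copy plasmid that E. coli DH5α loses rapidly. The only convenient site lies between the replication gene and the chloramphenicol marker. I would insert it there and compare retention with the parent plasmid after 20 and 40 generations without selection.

A simple insertion risks a false negative, because ParB can spread from parS and silence both neighbors. Add a symmetric, high-affinity lac operator to each end of the complete region, so that bound LacI can contain it. Most importantly, clone lacIq into the backbone. With operators alone, an active cassette may look hardly better than the parent. Grow without lac inducers, and run your time course on parent and cassette plasmids, each with and without lacIq. The design has had little validation, and that comparison will show whether it helps yours.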